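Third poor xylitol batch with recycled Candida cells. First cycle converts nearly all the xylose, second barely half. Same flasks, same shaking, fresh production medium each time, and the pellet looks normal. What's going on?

The likeliest cause is too little oxygen per cell. If you carry over the whole pellet, the second cycle starts with much more biomass, while the same flasks and shaking supply the same oxygen. Xylitol production needs restricted aeration, but cells still need some respiration to sustain uptake and regenerate cofactors, so a dense suspension can stall while looking healthy.

Split your next recycled pellet into four flasks: your usual conditions, cells diluted to the first cycle's starting OD, full density in half the liquid volume, and full density with extra nutrients. Run fresh cells at the first cycle's OD alongside, and measure xylose, xylitol, OD and pH at least daily.

- If dilution or the smaller volume helps, oxygen is the problem. Recycle a fixed amount of biomass, or increase aeration in small steps, since too much sends xylose into growth.
- If nutrients help, the production medium is too lean to maintain the cells' enzymes over two cycles. Try 2 to 5 g/L yeast extract, or give the cells 6 to 12 hours of aerated recovery in growth medium containing xylose. Keep glucose low because it represses xylose use.
- If only fresh cells work, the recycled ones are probably being damaged by starvation, handling or, if you use hydrolysate, inhibitors. Harvest just before xylose runs out, spin at about 3,000 g for five minutes, and resuspend immediately. Check viability with methylene blue or plate counts, and streak for contaminants, since pellet appearance tells you little.

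Your existing data may already narrow this down. Lots of leftover xylose fits oxygen shortage or lost activity. If the xylose is gone but xylitol is low, the cells are growing on it or consuming the product, so reduce aeration or harvest earlier.

If nothing restores the recycled cells, replace a third to a half with fresh culture each round, keeping the total starting OD constant, or use a fresh inoculum for each batch.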